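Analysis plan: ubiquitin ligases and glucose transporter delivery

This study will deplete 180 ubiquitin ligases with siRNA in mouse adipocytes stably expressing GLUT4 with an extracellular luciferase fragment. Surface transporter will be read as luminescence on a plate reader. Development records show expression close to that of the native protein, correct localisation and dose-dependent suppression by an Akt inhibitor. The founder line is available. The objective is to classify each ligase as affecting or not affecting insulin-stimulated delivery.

Classification will depend on first showing that luminescence tracks the effects of knockdown on native GLUT4. The development records cannot establish this, because a normally behaving reporter can still produce widespread false negatives. The evidence for this comes from one construct in one cell model, so we will test ours directly.

1. Differentiated founder and reporter cells will receive non-targeting siRNA or siRNAs against ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45, in parallel replicates. Comparable depletion will be confirmed. Akt1/2 and Tbc1d4 will not serve as benchmarks, since their knockdown can give silent or unexpected results.

2. Cells will receive 0, 1 or 100 nM insulin for 20 minutes in bicarbonate-buffered medium.

3. Founder cells will be labelled with LM048 while live, cold and glucose-free, then fixed. We will require a roughly fivefold insulin response and reduced staining after GLUT4 knockdown.

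4. Reporter cells will be read by luminescence. Matched wells of both lines will be stained for surface transferrin receptor and total GLUT4. Surface and total values will be reported separately, because their ratio can conceal protein loss.

5. For each line, cargo and dose, response will equal knockdown signal divided by non-targeting signal. Across knockdowns, we will fit reporter-line response = intercept + slope × founder response.

6. The reporter will be accepted if its slope approaches one and its scatter is consistent with replicate noise. A flat GLUT4 slope alongside a transferrin receptor slope near one will indicate a reporter problem, and the screen will move to antibody staining of founder cells. We will not rescale poorly correlated responses. Two flat slopes will prompt investigation of transfection and noise.

Ligases without a luminescence phenotype will be recorded as "reporter unaffected". Priority negatives will be retested on native GLUT4 in founder cells before any is described as dispensable.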